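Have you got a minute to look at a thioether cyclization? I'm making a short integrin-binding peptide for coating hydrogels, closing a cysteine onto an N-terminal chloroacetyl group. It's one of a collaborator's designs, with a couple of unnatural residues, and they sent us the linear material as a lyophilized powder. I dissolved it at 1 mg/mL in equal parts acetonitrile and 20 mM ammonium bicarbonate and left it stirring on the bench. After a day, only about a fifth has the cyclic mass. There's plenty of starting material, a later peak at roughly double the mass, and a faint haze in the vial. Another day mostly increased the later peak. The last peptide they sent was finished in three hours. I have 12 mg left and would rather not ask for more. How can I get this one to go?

My best bet is that the cysteine is oxidizing to a disulfide dimer while a slow cyclization struggles to compete. Check the pH first, because residual TFA in the powder can eat into such a weak buffer, and closure needs the thiolate. This sequence may also simply close slowly or aggregate, as the haze suggests.

Treat an aliquot with TCEP near neutral pH for 20 minutes and rerun the LCMS. If the later peak returns to linear peptide, it's disulfide (twice the linear mass minus 2 Da), and much of your first batch is recoverable. If it survives, suspect intermolecular thioether, with loss of one or two HCl.

Then try 0.25 mg portions:

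- Start at 0.25 mg/mL in degassed 100 mM HEPES with 30% acetonitrile, under nitrogen. Confirm pH 8 to 8.2 after adding the peptide. Include about one equivalent of TCEP, avoiding a large excess because it can attack the chloroacetyl group.
- To address aggregation, run the same reaction in buffered 6 M guanidinium chloride without acetonitrile. If it's clear but slow, warm to 37 °C.
- If neither works, use degassed DMF with about 1% DIPEA, which often suits hydrophobic sequences. Avoid DMSO, since it oxidizes thiols.

Check acidified samples at one, three and eight hours. If thioether dimer is the problem, drop to 0.1 mg/mL or add the peptide slowly.

Before committing the rest, check that the powder has the expected mass and chlorine isotope pattern. Material 18 Da light may be the hydroxyacetyl peptide, which cannot close. Also check whether the unnatural residues include a hindered thiol such as penicillamine, or something that stiffens the backbone. For an intact but stubborn precursor, excess potassium iodide can help by generating the more reactive iodoacetyl group; keep that reaction dark.

Scale the best conditions in two portions, then acidify and purify promptly. Meanwhile, acidify and freeze the original reaction until you're ready to reduce and recycle it.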